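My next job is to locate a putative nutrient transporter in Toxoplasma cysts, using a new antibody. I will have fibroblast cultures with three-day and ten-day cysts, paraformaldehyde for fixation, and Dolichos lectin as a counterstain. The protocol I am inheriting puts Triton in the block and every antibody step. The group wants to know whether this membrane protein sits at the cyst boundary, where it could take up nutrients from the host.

Before trusting an empty boundary, I need to know what my buffers do to it. Triton wipes out peripheral GRA5 in mature cultured cysts, and even weak saponin does so in more than half by day 10 if it stays in the solutions. My bet is that detergent pulls the protein out. I only suspect that this transporter will be vulnerable too, since GRA7 holds up in saponin, so I'll compare treatments.

I'll fix both ages for 10 minutes in 4% paraformaldehyde, quench with 0.1 M glycine, and divide each into three sets. My first try for preserving the boundary is 10 minutes in 0.01% saponin with nothing but detergent-free buffers afterward. The second set gets 0.01% saponin throughout, and the third gets 0.2% Triton throughout. All will be blocked for 30 minutes at room temperature in 3% fetal bovine serum, with matching antibody dilutions and microscope settings. Someone else can code the files before I score the edges.

The pulse won't give me lectin-stained walls at day 3, so I'll take those pictures from the continuous-saponin set. To find young cysts on pulsed coverslips, I could use transmitted light and confirm them with a bradyzoite reporter, if we have one.

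I also mustn't read too much into the interior. Darkness after a pulse could just mean the antibody never arrived, while spots after longer treatment could be either native or dislodged protein.

If the boundary signal goes missing only with continuous detergent, I'll call that an artifact. If it declines with age even in pulsed cysts, I'll ask for a fluorescent fusion and look without detergent. If it holds in continuous saponin, I can use that at the ages where it holds. Until then, I'll use the pulse for the boundary and keep a more strongly permeabilized partner beside it.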